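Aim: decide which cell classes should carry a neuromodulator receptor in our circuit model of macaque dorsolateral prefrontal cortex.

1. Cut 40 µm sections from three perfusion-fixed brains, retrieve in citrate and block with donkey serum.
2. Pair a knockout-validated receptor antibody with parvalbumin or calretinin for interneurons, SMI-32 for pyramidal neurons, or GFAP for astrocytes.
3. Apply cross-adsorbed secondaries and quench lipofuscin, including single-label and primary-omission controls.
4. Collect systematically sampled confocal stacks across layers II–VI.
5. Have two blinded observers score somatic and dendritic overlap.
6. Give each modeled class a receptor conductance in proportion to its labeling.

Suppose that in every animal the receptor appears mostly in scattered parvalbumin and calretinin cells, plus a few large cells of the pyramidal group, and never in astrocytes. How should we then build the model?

Turning this pattern into conductances depends on what each label actually identifies. The receptor signal itself is reasonably secure. Knockout validation supports specificity, while cross-adsorbed secondaries and single-label controls address cross-reaction and bleed-through. Lipofuscin could mimic staining in large macaque neurons, but quenching and primary omission cover that possibility. GFAP misses fine processes and many gray matter astrocytes, yet a signal concentrated in identified neurons gives no reason to add an astrocytic receptor.

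The weaker link is the pyramidal assignment. SMI-32 recognizes nonphosphorylated neurofilament, which is abundant in large pyramidal neurons of layers III and V but also occurs in some parvalbumin interneurons, including large basket cells. Because each marker is paired with the receptor separately, a receptor-bearing basket cell could be counted as inhibitory in one section, while an identical cell is counted as pyramidal in the next. A few large positive cells are just what that overlap would produce when parvalbumin cells already carry the receptor. Agreement across animals and observers would not expose the error.

Those cells could instead be true pyramidal neurons, but SMI-32 misses many smaller ones, so its labeled fraction would still not represent the whole class. In either case, spreading a proportional conductance over all pyramidal cells risks inventing direct modulation of recurrent excitation, where small changes can strongly affect persistent activity. Staining is also only a rough guide to conductance, although it can serve as a starting assumption for relative weights.

The model should therefore place the receptor in the observed fractions of parvalbumin and calretinin cells, leaving astrocytes and, provisionally, pyramidal cells without it. The interneuron assignment is fairly secure, whereas the identity of the large cells remains uncertain. Before adding any pyramidal conductance, stain the receptor, SMI-32 and parvalbumin together. Only if the large cells lack parvalbumin and show a clear apical dendrite should they enter the model, as a small, separate pyramidal subpopulation in the layers where they occur.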